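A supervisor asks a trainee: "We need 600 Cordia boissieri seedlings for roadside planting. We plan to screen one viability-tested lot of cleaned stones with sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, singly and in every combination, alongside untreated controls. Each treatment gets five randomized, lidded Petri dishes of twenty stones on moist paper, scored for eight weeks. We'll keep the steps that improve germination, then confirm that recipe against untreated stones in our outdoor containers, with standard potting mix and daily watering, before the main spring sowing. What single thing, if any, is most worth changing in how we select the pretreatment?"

I want the recipe that gives the most plantable seedlings in outdoor containers, so I need to know whether the dishes will rank treatments in the same order. Three factors give eight treatments of a hundred stones each, enough to reveal large effects and interactions. Using one viability-tested lot removes seed source as an explanation, and acid injury would show up against the controls.

The setting is harder to dismiss. In a lidded dish, indole-3-butyric acid powder stays against the stone in a small volume of water, so the emerging radicle meets a sustained dose of auxin, which at high concentration inhibits root elongation. In potting mix watered daily, the same powder is diluted, adsorbed and leached, and could be harmless or even help rooting. Any soluble inhibitors from the stones would likewise accumulate on paper but wash out of a pot. I do not know whether auxin benefits this species, but the dishes could reject it because of an exposure that production would never create. Any benefit to establishment after germination would also go unscored. Conversely, gibberellic acid could win on germination while producing weak, elongated seedlings.

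Does the confirmation trial rescue this? It would expose a chosen recipe that does no better than untreated stones outdoors. However, it only tests the steps we kept. If the dishes wrongly eliminated a useful step, the remaining recipe could still beat the control, and we would adopt it without ever learning that we had discarded a better one.

That is a real risk, particularly for the powder, and avoiding it is cheap. The same 800 stones would fill forty containers of a kind we already use, although emergence may take somewhat longer to score than radicle protrusion. I would run the full eight-treatment screen in randomized outdoor containers, with the standard mix and daily watering, and choose the pretreatment by healthy seedlings per stone sown.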